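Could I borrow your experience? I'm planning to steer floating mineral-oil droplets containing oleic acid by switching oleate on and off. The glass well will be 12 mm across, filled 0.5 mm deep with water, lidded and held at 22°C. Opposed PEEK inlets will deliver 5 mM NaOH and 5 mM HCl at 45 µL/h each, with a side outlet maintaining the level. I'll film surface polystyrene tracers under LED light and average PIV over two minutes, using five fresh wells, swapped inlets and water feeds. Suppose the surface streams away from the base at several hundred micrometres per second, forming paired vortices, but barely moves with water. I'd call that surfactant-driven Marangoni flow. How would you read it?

The direction fits your chemistry. Base converts oleic acid to the more surface-active oleate, lowering surface tension, while acid reverses this. The surface should be pulled from base towards acid, and recirculation in a confined well can give paired vortices. The question is whether anything else could produce that speed.

Pumping is far too weak. Each inlet supplies 0.0125 cubic millimetres per second, which across a section of about six square millimetres gives roughly 2 µm/s. Flow will be faster right beside an inlet, but the water feeds reproduce that, along with outlet suction. Swapping inlets tests for tilt or fixed geometric bias.

Buoyancy deserves a look because water feeds do not match the reagents' densities. At 5 mM, however, the density contrast is only about 0.02%, and gravity-driven flow in a shallow layer scales with depth cubed. At 0.5 mm, I estimate roughly a micrometre per second, or a few at sharp fronts.

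Neutralisation heat is also absent from the water control, but it amounts to roughly four microwatts. Conduction through the thin layer and glass should hold temperature differences to around a millikelvin, giving thermocapillary speeds of perhaps a few micrometres per second. The lid and LED limit evaporation and illumination heating, which the control shares anyway. Tracer diffusiophoresis in these ion gradients should likewise be micrometres per second at most.

By comparison, a surface tension difference of only a few hundredths of a millinewton per metre across the well could drive your proposed speed, and oleate can readily supply that. Two-minute averaging may blur bursts, but would not create a sustained stream.

I would read it as you do and go ahead as planned. With the alternatives roughly a hundredfold too slow, I am quite confident that the risk of misidentifying this as surfactant-driven Marangoni flow is small.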